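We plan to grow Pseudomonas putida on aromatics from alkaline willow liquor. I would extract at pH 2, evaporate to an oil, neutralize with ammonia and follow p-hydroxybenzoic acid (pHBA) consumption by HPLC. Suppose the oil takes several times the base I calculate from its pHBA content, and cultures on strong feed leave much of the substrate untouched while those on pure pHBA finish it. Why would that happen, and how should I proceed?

The extra base probably goes to other acids in the oil, each of which adds ammonium when neutralized. A pHBA assay alone misses that load. The poor consumption is harder to explain, since ammonium or co-extracted organics could be responsible.

This pattern is known, on thin evidence, from poplar extract fed to an engineered Novosphingobium aromaticivorans. That extract can carry about four ammonium ions per pHBA and convert poorly when concentrated. For willow and Pseudomonas it is a risk to check, and neither that ratio nor the other organism's rough warning level of 100 mM ammonium should be assumed.

1. Measure the moles of ammonia used and the moles of pHBA present to get your own ratio.
2. Calculate the ammonium concentration supplied to each culture, counting the medium and any pH corrections. Even a low ratio can supply too much.
3. Try several dilutions. If one gives the growth you need, you can stop there.
4. To investigate the cause, set up small buffered cultures with extract, pure pHBA, and pure pHBA plus ammonium salt matched to the extract. Use the same pHBA concentration in each, below 20 mM.
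5. If the extract and salt control fail alike, reduce ammonium. If only the extract fails, work on removing organic inhibitors.

If dilution is inadequate, try a different extraction on a small portion. Adjust the liquor to pH 5.5, extract with ethyl acetate and back-extract the solvent repeatedly with water. Concentrate the pooled water, neutralize with ammonium hydroxide, dilute into medium and feed in steps at pH 7. With poplar this brings the ratio near one, although it is laborious, leaves some acetate and has no established conversion advantage at equal feed strength.

Willow may need a different extraction pH, so measure recovery and base demand again. Adopt the change only if recovery is acceptable and your cultures perform at the strength you need.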